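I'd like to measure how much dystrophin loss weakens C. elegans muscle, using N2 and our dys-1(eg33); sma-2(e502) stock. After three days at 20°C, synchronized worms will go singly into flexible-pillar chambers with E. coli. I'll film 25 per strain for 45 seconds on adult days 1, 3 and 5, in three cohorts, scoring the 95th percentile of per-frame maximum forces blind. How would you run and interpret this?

Force begins in body-wall muscle, passes through the cuticle, and bends a pillar whose deflection becomes the reading. Dystrophin loss can affect the first steps, but this stock also carries sma-2(e502), which makes worms markedly shorter and thinner. Smaller muscles produce less force even when healthy.

At contact, size matters again. A thinner worm is less confined between pillars and need not push as hard to pass, so some of its capacity goes unrecorded. A shorter worm also touches fewer pillars, giving each frame fewer chances of a high maximum. Taking the 95th percentile preserves both biases. They need only reach tens of percent to rival a dystrophin effect, which is plausible with such a pronounced size mutation. Dividing by diameter cannot reliably correct this, because confinement is nonlinear and the strains may barely overlap in size.

The double mutant will probably read weaker than N2, but that gap cannot be assigned to dystrophin and will likely overstate its contribution. Compare the stock with sma-2(e502) alone, using pillar spacing suited to small worms, or cross out sma-2 and compare dys-1(eg33) with N2. Stage by L4 rather than elapsed time, record diameter and length at each age, and interpret the deficit within the matched background.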